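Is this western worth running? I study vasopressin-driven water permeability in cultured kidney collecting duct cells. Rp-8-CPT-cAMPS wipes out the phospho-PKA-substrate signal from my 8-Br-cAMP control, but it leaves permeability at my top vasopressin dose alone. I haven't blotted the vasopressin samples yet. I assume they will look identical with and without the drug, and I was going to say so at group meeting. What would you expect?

Make your prediction for the blot separately from permeability, and expect a partial drop in the vasopressin signal. Water transport could be fully activated by a small, saturated share of the cell's PKA. Your antibody reports on many pools, and those with less reserve will lose phosphorylation first. Your control shows the drug is working, though receptor-generated cAMP will probably keep some signal alive.

So run it, including an 8-Br-cAMP dose that matches vasopressin's uninhibited signal. Include unstimulated lanes, and score each stimulus as 1 − (evoked increase with drug)/(evoked increase without drug).

Next, titrate vasopressin while measuring cAMP, phosphorylation and permeability under matching conditions. That tells you how much reserve each has. A very sensitive permeability response does not establish any reserve for the bands.

Repeat the permeability titration with the antagonist, because your top dose could hide a shift of a few fold. Give both the maximum and the fold shift, which is 10 raised to (control pEC50 − inhibited pEC50).

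Then block PKA at another site and repeat both assays. H89 competes with ATP and might hit vasopressin harder than the analog, or lower maximal permeability. It is not selective, so back it up with PKI and an inactive peptide. Make sure PKI actually reduces phosphorylation, and express it if the permeant version fails.

Finally, partly inhibit adenylyl cyclase at submaximal vasopressin. With well-mixed cAMP proportional to dose, the curve should move by the reciprocal of the synthesis remaining, so leaving a quarter means fourfold. An unmoved curve hints at locally saturated sites. Before believing that, verify that cAMP and bands both decline, and see whether a receptor producing less cAMP is easier to inhibit.

The evidence for this pattern is narrow and comes from vascular muscle. If your titrations reveal little functional reserve, permeability and phosphorylation may fall together.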